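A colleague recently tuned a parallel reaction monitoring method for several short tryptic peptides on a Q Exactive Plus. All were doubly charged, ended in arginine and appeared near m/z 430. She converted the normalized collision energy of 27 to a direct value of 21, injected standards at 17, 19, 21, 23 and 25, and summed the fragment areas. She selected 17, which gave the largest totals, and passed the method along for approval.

The search should be extended downward before approval, because 17 only beat even higher settings. These easily cleaved peptides typically give their strongest fragment signal at a direct energy of 10-12, roughly half the converted figure. She should rerun from the instrument's lower limit of 10, stepping up by 2 until areas clearly decrease. There may be no interior peak. In that case she should report the maximum at the limit, noting that the optimum might lie beneath it. The expected range rests on sparse evidence, which makes measuring each peptide worthwhile.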